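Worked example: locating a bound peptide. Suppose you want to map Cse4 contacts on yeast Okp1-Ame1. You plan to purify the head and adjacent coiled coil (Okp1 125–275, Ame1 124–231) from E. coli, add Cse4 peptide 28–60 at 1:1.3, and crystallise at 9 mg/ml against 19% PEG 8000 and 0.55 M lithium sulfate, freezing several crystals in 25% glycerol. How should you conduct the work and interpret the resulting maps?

These constructs are trimmed, so consider whether the Cse4 site survives. They retain the head and adjoining coiled coil of both partners together, which should preserve that folded unit. Losing the site would most likely give a map without peptide, rather than a convincing false complex, so the experiment itself tests this and trimming is no reason to change the plan.

Purify the heterodimer by gel filtration, add peptide and crystallise as proposed. At roughly 30 kDa, the complex is about 0.3 mM and the peptide about 0.4 mM, enough to largely fill a site of low micromolar affinity. Collect data from several crystals, then build and refine Okp1-Ame1 before modelling any peptide.

Look for continuous positive difference density, assign the sequence from bulky side chains, and confirm it with an omit map. Model only ordered residues, and distinguish the main interface from lattice contacts. An empty map would leave the site unlocated. Clear, sequence-matching density identifies the Cse4 contacts and the residues to mutate in the full-length complex.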